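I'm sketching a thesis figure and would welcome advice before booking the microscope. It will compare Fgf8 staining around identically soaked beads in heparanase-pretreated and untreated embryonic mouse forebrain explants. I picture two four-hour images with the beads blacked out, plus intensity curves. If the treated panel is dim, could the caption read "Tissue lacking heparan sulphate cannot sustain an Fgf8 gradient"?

That caption would overreach: by four hours, treated beads retain only about half their signal, while control beads remain steady. Give the figure columns for one, two and four hours, using separate explants with groups run in parallel. Expect the treated gradient to start above control and end barely visible. Under each column, plot background-subtracted signal from a thin band at the bead's outer edge, using jointly stained sections and one unsaturated exposure. Caption the depleted column as an inseparable mixture of source and tissue effects, and reserve tissue claims for columns whose beads match.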